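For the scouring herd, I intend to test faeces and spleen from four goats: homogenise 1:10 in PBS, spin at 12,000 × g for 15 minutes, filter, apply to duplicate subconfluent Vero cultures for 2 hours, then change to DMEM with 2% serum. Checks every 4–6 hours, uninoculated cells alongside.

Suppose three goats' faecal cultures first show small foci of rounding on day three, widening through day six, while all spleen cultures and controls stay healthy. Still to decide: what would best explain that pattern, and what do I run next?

Faecal extracts can damage cells without containing any virus, since bile salts, proteases and bacterial toxins pass through a filter. Could that explain this? Such damage usually appears across the monolayer within hours to a day or so, and exposure here is strongest during the two hours before the medium change. These cultures stayed healthy through two days of frequent checks, then developed discrete foci that widened for three more. A dissolved toxin would not spread outwards from a few points, whereas infection passing to neighbouring cells would, so I can set toxicity aside.

Healthy controls argue against ageing cells or poor medium. The negative spleens fit an infection centred on the gut, although they cannot exclude systemic spread. Rounding alone will not identify the agent.

I will harvest the positive cultures, freeze aliquots and pass clarified supernatant onto fresh Vero cells beside controls, expecting the foci to return, probably sooner. Culture material and original faeces will go for PCR or RT-PCR for enterovirus, adenovirus, reovirus and rotavirus, plus peste des petits ruminants virus because it is notifiable, with sequencing to follow. Testing scouring and healthy herdmates will then help link the isolate to the illness.

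The best explanation is a replicating, cytopathic virus, probably enteric, shed by three of the four goats. Next come passage and molecular identification.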